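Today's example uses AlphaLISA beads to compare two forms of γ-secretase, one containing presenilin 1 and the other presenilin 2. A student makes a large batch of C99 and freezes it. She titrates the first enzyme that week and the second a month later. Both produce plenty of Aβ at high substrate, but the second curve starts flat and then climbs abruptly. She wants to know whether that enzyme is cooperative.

Before you reach for a Hill coefficient, ask what else changed. Her substrate got older. C99 kept at −80°C, especially beyond a week, can give a handsome plateau with lags and jumps underneath it.

Why would that be? Probably the Aβ clumps, perhaps together with C99, and the two beads grab different molecules in the same clump. That extra light counts most when there is little product. The evidence is qualitative and comes from a single laboratory, but AlphaLISA relies on bead proximity just as AlphaScreen does, so she faces the same risk.

She should purify C99 again, neutralize it, measure it, and immediately start both titrations side by side. Then she should make serial dilutions of the actual reactions from the foot of each curve, with C99 matched in the standards. Dilute twofold, and the calculated Aβ should halve, within replicate error. Diluting synthetic peptide will not settle the matter, because it behaves well even when the samples do not.

Only if that abrupt climb returns with fresh substrate, in samples that dilute properly, should she start discussing cooperativity.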